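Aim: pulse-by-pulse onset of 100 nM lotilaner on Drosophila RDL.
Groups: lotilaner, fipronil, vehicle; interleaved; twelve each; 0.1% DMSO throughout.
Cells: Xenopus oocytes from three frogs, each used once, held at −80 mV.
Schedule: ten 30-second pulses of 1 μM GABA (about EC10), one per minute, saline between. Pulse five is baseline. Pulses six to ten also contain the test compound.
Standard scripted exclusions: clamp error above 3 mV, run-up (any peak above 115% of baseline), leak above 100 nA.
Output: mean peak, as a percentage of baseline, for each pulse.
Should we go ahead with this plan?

The three groups share the same DMSO concentration, holding potential and pulse schedule, so solvent effects and ordinary desensitization should appear in the vehicle curve. Interleaving spreads drift and frog differences across treatments, and using each oocyte once prevents a poorly reversible block from carrying over within a cell. Normalizing to pulse five handles most of the variation in expression.

The exclusions look equally uniform, but one may act differently on each group. The run-up rule examines every peak, including pulses six to ten. In a vehicle oocyte, a peak above 115% indicates drift. In a treated oocyte, it could be the drug's effect. Lotilaner is expected to inhibit, but eventual block does not guarantee that the first exposures reduce the current. A compound binding within the transmembrane region could favor opening at partial occupancy before inhibition takes over. At EC10 there is ample room for the current to rise, and a small increase in GABA sensitivity would exceed 15%.

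Whether lotilaner does this is unknown from the facts given, but those first exposures are exactly what the experiment is meant to describe. If it does, the script would discard the clearest examples as unstable cells. The remaining oocytes would give a convincing curve of simple inhibition, probably with too fast an onset. The vehicle and fipronil curves could look entirely normal, so neither would expose the loss. Clamp error and leak are less troubling because they assess recording quality without directly capping the normalized response.

Go ahead after one change: apply the run-up rule only to pulses one to five, before any compound arrives. Keep later increases in the data, and use the matching vehicle pulses to judge how much of any rise is drift.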